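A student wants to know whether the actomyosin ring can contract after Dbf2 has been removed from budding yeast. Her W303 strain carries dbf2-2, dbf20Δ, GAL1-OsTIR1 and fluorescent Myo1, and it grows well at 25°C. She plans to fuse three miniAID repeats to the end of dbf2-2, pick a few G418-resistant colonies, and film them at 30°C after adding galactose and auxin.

A quick result from those colonies would probably describe the wrong genotype. Correctly tagged cells are inviable in this strain, so survivors are likely to hold a misplaced cassette or an unknown suppressor. Dbf2-2 is already weakened, no Dbf20 backs it up, and the tag leaves too little activity for life before any auxin or galactose is supplied. Cutting the tag to one repeat is lethal too.

The remedy is to reduce the cell's need for the kinase beforehand. Dbf2 helps release Cdc14 from the nucleolus, and the dominant allele CDC14-TAB6-1 makes that release easier. It lets the triple-repeat strain grow efficiently, while induced degradation still halts proliferation.

1. Cross or integrate CDC14-TAB6-1 into the starting strain, and verify it by sequencing.
2. Transform this new parent with 3×miniAID-kanMX and select on YPD with G418 at 25°C. Confirm that the temperature-sensitive mutations survived recombination.
3. Spot parent and clones at 30°C on YPD and on 2% raffinose, 1% galactose medium with and without 0.1–0.25 mM indoleacetic acid. Only tagged cells given both galactose and auxin should fail.
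4. Freeze independent clones, recording the full genotype and whether wild-type CDC14 is still present.
5. Follow the protein by western blot at 30°C to decide when to film. An empty spot on a plate does not prove that the kinase is gone.

The student should compare rings with those of the untagged CDC14-TAB6-1 parent, at the same cell-cycle stage and under identical temperature, sugar and auxin conditions. She should not expect a uniform late-mitotic block, because depleted cells can split their septin rings and bud again. Budding, DNA content and lysis therefore need scoring alongside contraction. If she later combines heat with degradation, that treatment needs a separate pilot.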